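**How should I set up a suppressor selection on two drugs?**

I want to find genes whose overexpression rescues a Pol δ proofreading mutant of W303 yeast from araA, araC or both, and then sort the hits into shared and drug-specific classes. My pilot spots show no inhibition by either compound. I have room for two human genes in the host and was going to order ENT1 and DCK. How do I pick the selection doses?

**Best answer**

Change the order to human adenosine kinase (ADK) plus deoxycytidine kinase (DCK) before choosing doses. On defined medium without thiamine, adenine, uracil and leucine, yeast imports enough of both drugs but barely performs their first phosphorylation. ENT1 would waste a slot, while araA would depend on DCK, which handles it relatively poorly. The size of that shortfall is unknown, but a weak araA selection could make shared suppressors look specific to araC.

Integrate TEF1-driven ADK and ADH1-driven DCK together at LEU2, and make sure your transformants are prototrophic for that medium.

Then titrate each drug from about 10–20 μM, following threefold spot dilutions for five days. Include the engineered mutant, its engineered parent and a kinase-free control. Select at a dose that stops the mutant while sparing the parent. Bring back ENT1 only if both kinases are expressed and inhibition remains weak.

Before classifying hits, retest them on both drugs and blot for both kinases. Anything that lowers one kinase could pass for a drug-specific suppressor.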